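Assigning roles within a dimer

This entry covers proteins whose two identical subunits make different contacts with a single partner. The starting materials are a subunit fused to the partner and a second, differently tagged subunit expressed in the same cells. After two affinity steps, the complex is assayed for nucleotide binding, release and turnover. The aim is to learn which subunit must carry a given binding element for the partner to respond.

The customary approach is to delete the element from one subunit and dismiss it if activity persists. However, partner contacts can be what keeps the dimer assembled. Deleting one from the fused subunit can shed the other subunit after capture, creating wild-type homodimers that may cover for the loss.

1. Prepare wild type, both single deletions and the double, so that the assignment need not rest on one mutant.
2. Keep only early second-column fractions that look stoichiometric on a gel. Surplus unfused subunit eluting late signals reassortment.
3. Gel-filter cold and work quickly. Chilling seems to limit separation but guarantees nothing.
4. Make the essential check on every construct, including deletions remote from the dimer interface. Run size exclusion with multiangle light scattering at assay temperature, preferably in assay buffer. Free homodimer or oversized assemblies mean the sample is a mixture.
5. Run all three assays with partner-only and unfused controls. Conflicting readouts, or rates matching the unfused wild-type mixture, warn of action in trans.
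6. Declare an element dispensable only when its deletion is both active and intact. Neither high nor low activity from a mixture assigns a role.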